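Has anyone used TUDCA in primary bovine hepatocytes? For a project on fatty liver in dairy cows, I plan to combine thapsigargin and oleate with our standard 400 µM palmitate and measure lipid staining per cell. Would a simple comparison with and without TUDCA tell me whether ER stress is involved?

Your only palmitate dose is twice the load that abolishes TUDCA's lipid-lowering effect in a human iPSC-derived hepatocyte line, where it works at 0–50 µM. Bovine thresholds may differ, so compare 500 µM TUDCA with vehicle at 0, 50 and 400 µM palmitate, each with 25 µM oleate and 1 µM thapsigargin. Include fatty-acid-only partners and equalize albumin. Keep 400 µM if rescue is clear there, and move down if it appears only at low load. Before blaming ER stress, require an unrelated intervention to reduce both fat and stress markers.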